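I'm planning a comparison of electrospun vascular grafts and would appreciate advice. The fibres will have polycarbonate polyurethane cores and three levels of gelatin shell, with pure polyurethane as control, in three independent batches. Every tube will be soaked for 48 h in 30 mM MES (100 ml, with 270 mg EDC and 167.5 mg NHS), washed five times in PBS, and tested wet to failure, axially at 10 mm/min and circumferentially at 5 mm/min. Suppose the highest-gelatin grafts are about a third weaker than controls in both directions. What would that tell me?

I'll start with the polyurethane, since it carries most of the wet load. Could the soak distort the control? The bath works out to about 14 mM EDC and 15 mM NHS in a mild buffer. Polycarbonate polyurethane has essentially no carboxyl groups to activate and should hardly hydrolyse in two days. Water may soften it slightly, but every tube gets that exposure. To create the whole gap, the soak would have to strengthen the control alone by about half, which I find implausible.

The gelatin has more places to go. It swells as soon as it is wetted, and some can dissolve before cross-linking fixes it, especially in a warm bath. The washes remove more unfixed material, and the remainder becomes a soft hydrogel. I would expect some loss, so the three levels describe what was spun until retention is measured. That makes the composition less certain, but it doesn't undo a strength difference measured on finished tubes.

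Finally, force becomes stress by division by wall area. Swollen gelatin adds area while carrying little load, so a wall half as thick again would appear a third weaker at the same breaking force. That could account for much of the gap. Gelatin between fibres can also replace strong polyurethane junctions with weak ones. A similar drop in both directions fits either explanation better than a change in alignment, and the different test speeds don't matter because each direction has its own control.

I would conclude that the highest-gelatin formulation, as processed, has about a third less wet strength, most likely because its wall contains less load-bearing, well-bonded polyurethane. That would not imply damaged cores or an inadequate graft. I'd report breaking force, wet thickness and polyurethane mass per length to separate dilution from poorer bonding, and measure retained gelatin before plotting strength against composition.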